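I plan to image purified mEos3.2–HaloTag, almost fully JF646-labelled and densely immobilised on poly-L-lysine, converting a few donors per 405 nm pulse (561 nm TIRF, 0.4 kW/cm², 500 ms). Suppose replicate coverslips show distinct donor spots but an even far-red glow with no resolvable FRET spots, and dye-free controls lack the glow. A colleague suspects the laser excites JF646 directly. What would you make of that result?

Your colleague is very probably right, and the glow could easily be hiding real FRET. JF646 absorbs at 561 nm at roughly several percent of its peak, which sounds small. But only a few donors are converted, while nearly every molecule carries an excitable acceptor. With perhaps hundreds per diffraction-limited area, their combined emission would swamp one FRET pair. Donor spots stay distinct because unconverted mEos3.2 barely responds to 561 nm, and your dye-free control ties the glow to JF646. I'd image a fresh coverslip before any 405 nm pulse, where direct excitation should already give the glow. Then dilute the labelled protein until individual acceptors are resolvable.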